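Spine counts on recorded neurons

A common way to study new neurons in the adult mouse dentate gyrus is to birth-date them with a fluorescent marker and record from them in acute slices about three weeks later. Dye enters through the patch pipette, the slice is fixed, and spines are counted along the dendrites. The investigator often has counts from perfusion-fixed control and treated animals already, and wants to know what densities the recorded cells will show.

These counts come from cells that have endured slicing and filling, which may make young spines retract. Although slicing can add spines in CA1, expect immature granule cells to show nearly half fewer, however bright the fill. Multiply the perfusion-fixed density, matched for cell age and dendritic layer, by 0.56. Evidence for this factor is thin, so check it in a pilot by dividing mean filled density by mean perfused density. Groups appear to fall proportionally, so carry treatment ratios between preparations, and never pool their densities.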